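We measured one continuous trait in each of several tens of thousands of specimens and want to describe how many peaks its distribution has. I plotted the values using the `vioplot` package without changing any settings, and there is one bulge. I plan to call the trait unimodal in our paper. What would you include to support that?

The unchanged `vioplot` settings are what catch my eye. Their smoothing can conceal two equal groups roughly 2.5 within-group standard deviations apart, even in a sample as large as yours. Run `diptest::dip.test(x)` on unrounded values, then compare `DataVisualizations::MDplot` with a fine histogram. A small p-value counts against unimodality however seamless the violin appears. If these reveal nothing, name the functions and write "no evidence of multimodality", adding what separation they can detect in simulated two-group samples of your size.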